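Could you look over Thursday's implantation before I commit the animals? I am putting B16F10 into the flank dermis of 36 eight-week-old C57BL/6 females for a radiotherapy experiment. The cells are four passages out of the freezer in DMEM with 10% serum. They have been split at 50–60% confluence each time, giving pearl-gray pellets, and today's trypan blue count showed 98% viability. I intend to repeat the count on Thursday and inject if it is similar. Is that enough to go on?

Yes, go ahead with this batch. A viability count misleads when B16F10 has been allowed to reach 80% confluence or more. The cells then become dendritic, pellet black, and establish tumors poorly while still excluding dye. Yours have been split well short of that density and come down gray, which is how a good preparation of this line looks. You have no reason to thaw again or run a pilot.

1. Before Thursday, write down that mice with tumors under 2 mm on day 4 will not be enrolled. Those tumors seldom pass 5 mm by day 12.
2. Carry on with your present splitting schedule, so that the dishes are still below 80% at harvest. You need 7.2 × 10^6 cells for 36 doses, and preparing about twice that will cover losses in tubes and syringes.
3. Shave the flanks and set aside any mouse with gray or black skin. Growing hair thickens the skin and makes the dose more likely to leak.
4. Harvest and wash as you normally do, glancing at the pellet as before. Make your planned count and proceed if viability is at least 95%.
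5. Put the suspension on ice and use it within an hour. If 36 injections will take longer, harvest in two rounds.
6. Give each mouse 2 × 10^5 viable cells intradermally. Tug the skin gently afterward. A bleb that travels with it is correctly placed, whereas one that stays behind is too deep.
7. Measure on day 4. Most tumors should be 2–4 mm wide, with more than 90% of mice above 2 mm. Apply your enrollment rule, and then randomize to radiation or control.

Expect untreated tumors to span roughly 5–15 mm on day 12, and make sure your group sizes allow for that normal variation.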